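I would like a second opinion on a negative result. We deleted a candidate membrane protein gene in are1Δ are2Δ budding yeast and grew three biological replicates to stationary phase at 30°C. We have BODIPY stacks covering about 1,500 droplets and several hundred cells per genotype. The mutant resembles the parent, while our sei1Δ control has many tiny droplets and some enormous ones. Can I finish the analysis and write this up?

Yes, go ahead with the images you have. Growth at 30°C can conceal defects in yeast that make only steryl esters, such as dga1Δ lro1Δ, because their droplets are few and small. Those strains need a day at 37°C. Your are1Δ are2Δ cells store triacylglycerol instead, and seipin defects in that background are strong at either temperature, consistent with your control. There is no reason to regrow them warmer.

Project each stack by maximum intensity, apply a threshold, and divide touching objects by watershed. Measure the fitted major axis of those with circularity 0.8–1.0, and check that the filter has not discarded clusters in the mutant. Tally droplets in at least 100 cells per strain, including any that have none. Then overlay the size histograms in 0.05 µm bins, paying attention to both tails and to agreement among replicates.

If the candidate still tracks the parent, state that its deletion has no detectable effect on triacylglycerol droplet morphology under these conditions, and show sei1Δ alongside it.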